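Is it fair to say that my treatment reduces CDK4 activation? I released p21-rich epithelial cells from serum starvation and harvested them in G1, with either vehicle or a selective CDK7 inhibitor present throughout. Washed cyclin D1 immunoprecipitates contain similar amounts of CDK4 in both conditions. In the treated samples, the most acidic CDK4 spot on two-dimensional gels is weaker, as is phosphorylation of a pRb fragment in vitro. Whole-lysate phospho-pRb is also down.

Yes, the straightforward reading is right.

Cyclin pull-downs can mislead after a short palbociclib treatment of p21-rich cells. That drug binds CDK4 reversibly, should wash off the beads, and appears to leave active complexes free of p21. Cyclin D1 precipitates then retain their phosphorylation and activity, while the decrease shows up in p21 precipitates.

Your compound targets CDK7, which acts upstream to support CDK4 T172 phosphorylation. Inhibiting it leaves less CDK4 carrying the activating phosphate, and washing cannot put that phosphate back. The loss is therefore expected in cyclin D1 precipitates, just where you see it.

Go ahead with the usual quantification. Divide the most acidic spot by the sum of all CDK4 spots, divide kinase activity by recovered CDK4, and compare treated samples with vehicle across independent replicates. Report CDK4 recovery and phospho-pRb relative to total pRb alongside those values. You can conclude that treatment reduces activation of cyclin D1-bound CDK4, and you do not need a p21 pull-down to support that statement.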